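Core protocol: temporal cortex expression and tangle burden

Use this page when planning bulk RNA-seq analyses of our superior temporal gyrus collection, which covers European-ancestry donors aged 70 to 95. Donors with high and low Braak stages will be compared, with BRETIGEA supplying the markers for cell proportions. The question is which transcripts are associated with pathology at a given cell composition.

1. Remove the oligodendrocyte progenitor (OPC) score from the default covariates, keeping neurons, astrocytes, oligodendrocytes, microglia and endothelial cells. In this tissue, OPC markers intercorrelate at just 0.1 or so, far below the others' 0.4–0.8. Their score depends on gene selection, so including it overstates what you have controlled.
2. If you want it back, measure marker agreement first. Record median pairwise Pearson coefficients for the leading 100 markers of each type and for random genes of matched expression, because even unrelated genes can correlate.
3. Measure repeatability too, because a single run hides instability. Randomly sample 25 of each type's leading 250 markers, estimate proportions, and correlate the results over 100 repeats.
4. Describe any exclusion as a response to unreliable measurement. Better differential expression has not been demonstrated, and actual OPC differences stay outside the model.
5. Fix the covariates before testing Braak group, so that the hits cannot sway you. Restore OPCs only when marker agreement reaches about 0.4, well above random, and repeatability rivals the other five.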